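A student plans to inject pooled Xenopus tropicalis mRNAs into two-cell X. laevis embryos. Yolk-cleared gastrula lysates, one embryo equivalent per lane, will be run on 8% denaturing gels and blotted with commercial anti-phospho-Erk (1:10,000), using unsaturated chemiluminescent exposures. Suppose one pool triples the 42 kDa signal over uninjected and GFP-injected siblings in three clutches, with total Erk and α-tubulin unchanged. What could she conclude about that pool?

I first want to know whether that band really represents phosphorylated Erk. The activation loop recognised by these antibodies is conserved between mammals and frogs, and 42 kDa fits Erk2, the main form in early embryos. Binding to unphosphorylated Erk could not explain a rise when total Erk is unchanged. A constant background from another protein would not cancel in the ratio, but it would shrink the apparent increase. To create a false tripling, the pool would have to produce a strongly cross-reacting protein of just that size, which seems much less likely than Erk activation.

Next I ask what else differs between these embryos and their siblings. Wounding activates Erk, but the injection response is brief and occurs hours before harvest. The GFP embryos share both the puncture and the burden of foreign RNA, and at a comparable dose they account for those effects. Unchanged total Erk and tubulin also argue against unequal recovery during yolk clearing.

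Developmental stage might not cancel, because Erk activity rises around gastrulation and injected RNA can delay development. However, a threefold difference would probably require a visible stage mismatch repeated in three clutches, and a delay in early gastrulae would tend to lower the signal. Matching embryos by blastopore appearance is enough to cover that.

I would conclude that the pool reproducibly increases activating Erk phosphorylation, by roughly threefold in band signal, without increasing Erk abundance. It most likely contains one or more mRNAs whose products promote Erk pathway activity. The result does not identify the responsible transcript or show whether it acts directly or through something like induced FGF signalling. Her next step is to split the pool and retest down to individual clones.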